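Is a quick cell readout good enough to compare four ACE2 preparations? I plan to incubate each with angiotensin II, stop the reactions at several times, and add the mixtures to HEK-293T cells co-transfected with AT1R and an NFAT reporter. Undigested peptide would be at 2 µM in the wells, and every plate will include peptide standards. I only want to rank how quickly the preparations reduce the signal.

Yes. Co-transfection is a problem when you are judging whether a future stable sensor can detect subnanomolar angiotensin II, because these cells have a half-maximal concentration over a hundredfold above that of an AT1R-integrated pool. You are supplying the peptide yourself at 2 µM, which transient cells readily detect, so you don't need that extra sensitivity. Include a no-enzyme control, use one batch of transfected cells, and compare time points that fall on the sloping part of your standard curve. Rank the preparations with the assay you have.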